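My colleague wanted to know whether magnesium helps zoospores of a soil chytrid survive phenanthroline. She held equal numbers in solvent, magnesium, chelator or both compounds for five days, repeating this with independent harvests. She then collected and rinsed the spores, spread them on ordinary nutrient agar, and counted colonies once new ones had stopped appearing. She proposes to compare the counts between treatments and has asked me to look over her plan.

Her plan is sound. Protection can go unseen when growth is scored with the chelator still present, since stalled survivors and dead spores both fail to grow. Her spores were rinsed and given time on ordinary agar, so the counts already reflect their ability to resume development. She needs no additional incubation. She should divide colonies by spores initially treated, subtract the chelator-only fraction from the combined-treatment fraction within each harvest, and report the mean difference with its uncertainty. The solvent and magnesium controls will show whether magnesium alone changes colony formation.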